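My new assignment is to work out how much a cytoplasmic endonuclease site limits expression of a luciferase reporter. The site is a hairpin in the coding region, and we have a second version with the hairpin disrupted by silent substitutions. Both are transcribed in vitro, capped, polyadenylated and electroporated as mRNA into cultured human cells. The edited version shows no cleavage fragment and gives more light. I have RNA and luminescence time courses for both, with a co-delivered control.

Could the silent changes have traded one kind of decay for another? That happens when an edit makes a splice acceptor in a nuclear transcript with a usable upstream donor. The spliceosome then removes some of the rescued RNA, and the cleavage effect looks too small. For a reporter expressed from DNA, I would check the motifs, compare an in-frame deletion and mutate the donor.

Our RNA, though, is made in a tube and delivered ready for translation in the cytoplasm. It does not pass through nuclear processing, so that route is unavailable and those extra constructs would serve no purpose here.

I will proceed with the direct comparison. After confirming that both preparations are intact and similarly capped, I will normalize to the co-delivered control and fit the decline of full-length RNA in independent electroporations. The original decay constant minus the edited one estimates the cleavage rate. The ratio of normalized luminescence, edited over original, gives the gain in expression, which I will report with its uncertainty across replicates.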